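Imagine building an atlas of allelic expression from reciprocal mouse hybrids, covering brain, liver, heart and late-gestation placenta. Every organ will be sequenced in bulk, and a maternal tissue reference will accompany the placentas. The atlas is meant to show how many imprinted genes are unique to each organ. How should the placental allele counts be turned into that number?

Start with an autosomal gene, and define bias as a strain's allele fraction when it comes from the mother minus its fraction when it comes from the father. Transcripts from the inbred dams score 1. If they make up a share m of the gene's reads and the fetal bias is b, then

observed bias = m + (1 − m)b.

An unimprinted gene therefore scores m. When contamination is small, m is roughly c × r, with c estimated from genes expected to be 1:1 and r the genotype-matched maternal-to-fetal expression ratio. Subtracting gives

corrected bias = (1 − m)b + (m − c × r).

A positive result can thus come from fetal imprinting or from underestimating m, and replication cannot separate the terms.

In late mouse placenta, the subtraction works well for most genes, yet strong maternal bias persists in some expressed by maternal cells near invasive trophoblast. The second term is the likely source, but only measuring fetal transcripts can establish b. Counting these genes risks inflating placenta-specific imprinting. Display novel maternal autosomal calls as unresolved, and compute the placental total without them.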